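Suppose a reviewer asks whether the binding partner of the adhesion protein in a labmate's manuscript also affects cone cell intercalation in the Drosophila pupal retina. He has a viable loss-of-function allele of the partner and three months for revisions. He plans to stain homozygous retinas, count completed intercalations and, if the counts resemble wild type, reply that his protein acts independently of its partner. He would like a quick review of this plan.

The proposed reply needs more than this experiment can deliver. Consider the partners Hibris and Roughest. Intercalation looks normal in animals entirely mutant for Roughest, yet it fails in an appreciable minority of clusters lacking Roughest just in the cone cells that gain contact, and in the majority lacking it in both primary pigment cells. Hibris matters most elsewhere, in the cone cells that lose contact. He therefore cannot rely on homozygotes, or look only where his own protein is needed.

He should make marked clones of the partner allele and genotype all four cone cells and both pigment cells per cluster. Each pattern of loss needs its own table row, specifying the pairs involved and whether one or both cells are mutant. A combined row would water down any defect. Using retinas whose wild-type clusters have already intercalated, he should compare the proportion failing in each mixed row with that in the fully mutant row. A higher proportion shows that the partner has an effect which uniform loss obscures.

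I recommend spending the revision period on that table and answering the reviewer from it.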